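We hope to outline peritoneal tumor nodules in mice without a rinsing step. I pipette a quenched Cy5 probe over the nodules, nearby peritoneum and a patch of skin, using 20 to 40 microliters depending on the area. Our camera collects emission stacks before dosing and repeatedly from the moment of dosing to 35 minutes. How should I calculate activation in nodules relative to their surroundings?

Your most important step is to measure two probe spectra. Unreacted probe stays in the field and still glows, possibly with a shifted spectrum. A lone Cy5 reference would credit that light to activation and flatten your contrast. Subtracting the first frame cannot correct for liquid that later pools or drains.

Use the skin patch immediately after dosing for the intact spectrum, since nodules can begin activating probe within a minute. Use a nodule at peak activation for the activated spectrum. Remove the matching predose autofluorescence from both.

Fit each stack as a nonnegative sum of four fixed spectra: activated probe, intact probe, that mouse's autofluorescence and bare stage. Total the activated weight in each region, subtract its predose value, and divide by treated area and applied volume before comparing regions.

The normalized probe spectra should differ more than replicates do, skin should remain low in the activated channel, and an inhibitor should suppress the nodules' rise. Evidence for the shift is limited to one probe and instrument, so refit without the intact component to see what changes.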